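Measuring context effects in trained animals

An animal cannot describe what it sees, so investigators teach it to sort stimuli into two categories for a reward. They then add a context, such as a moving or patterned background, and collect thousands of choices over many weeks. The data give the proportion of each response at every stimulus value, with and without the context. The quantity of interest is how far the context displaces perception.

A quick reading of the curves can underestimate that displacement. Animals rewarded for physical accuracy learn to oppose their illusions, and paying ambiguous trials randomly, always or never leaves that incentive on the other trials. Instead, fit all contexts jointly as trials accumulate, using informative priors. Express each curve's midpoint as P + D, where P is that context's perceptual shift, zero on interleaved neutral trials, and D is a common decision bias. Place each reward boundary at the current estimate of P only. Direct evidence remains limited, so inspect successive sessions for fading effects.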